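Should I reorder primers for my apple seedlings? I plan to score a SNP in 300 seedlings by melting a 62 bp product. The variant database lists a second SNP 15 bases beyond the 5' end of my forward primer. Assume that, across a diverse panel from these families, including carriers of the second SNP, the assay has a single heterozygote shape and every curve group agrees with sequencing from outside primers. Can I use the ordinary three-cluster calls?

Yes, and you can keep your primers.

A neighbouring variant is a concern when it lies under a primer. A plant that is heterozygous both there and at the target can give a distorted curve that is hard to call, even if the variant is at the primer's 5' end. That is known from small-amplicon assays in pummelo and is worth checking for in apple. The warning sign is a second heterozygote shape that comes back on repeat.

Your second SNP is 15 bases beyond the primer, so it is outside both binding sites and the product. More decisively, on the terms you give, its carriers melt normally and the calls agree with independent sequence in your own families. Since that covers every curve group, it also addresses the possibility of heterozygotes hiding among the apparent homozygotes. New primers would cost you another validation and solve nothing.

Run the job in the usual way:

1. Bring the DNAs to similar concentrations in the same buffer, and keep the reaction conditions used for the panel.
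2. Put a sequenced heterozygote, both homozygotes and a no-template control on each plate.
3. Amplify and melt, setting aside weak or failed reactions for repetition.
4. Normalise using stable regions before and after the melting transition, and look at the derivative curves as well.
5. Assign each seedling to the control it matches.
6. Rerun any odd sample beside the three genotype controls. If the same DNA then melts normally, accept the repeat, as a slip in one well is no reason for redesign.

Keep looking at the curves as the plates come through, as you would with any assay. Only a reproducible extra shape would be grounds to stop and change markers. With one heterozygote shape and agreement with sequencing, go ahead and score all 300 using the three clusters.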